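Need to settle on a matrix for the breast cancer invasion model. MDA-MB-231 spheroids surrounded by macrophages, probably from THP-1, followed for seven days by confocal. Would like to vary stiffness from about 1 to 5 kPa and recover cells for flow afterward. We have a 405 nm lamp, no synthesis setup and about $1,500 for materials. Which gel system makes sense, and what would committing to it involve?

I'd buy GelMA and cure it with LAP. It works at 405 nm, supports adhesion and protease-driven invasion, and digests with collagenase for flow. A few grams plus initiator and enzyme should fit your budget, but get a quote for a single lot.

Start with roughly 50 to 60% methacrylation at 5, 7.5 and 10% w/v, with 0.1% LAP and 30 to 60 seconds at about 10 mW/cm². Dissolve it warm and cast at 37 °C, since cooling before curing changes stiffness. Use one preformed spheroid of 1,000 to 2,000 cells per 30 to 50 µL gel, with PMA-differentiated macrophages at 1 to 2 million per mL. A thin, precured base keeps spheroids off the glass.

Allow three to four weeks to measure swollen stiffness on a borrowed instrument, pilot invasion and test recovery. Try 1 mg/mL collagenase for 30 to 60 minutes, pool four to six gels, and check that your epitopes survive. CD45 will separate the two populations.

Check macrophage viability at each stiffness too. Predifferentiated THP-1 cells can survive photocuring poorly in PEG, though this varies and may not apply to GelMA. If yours die, try encapsulating monocytes, giving 200 nM PMA for 72 hours, then washing and checking CD11b. PMA also affects tumor invasion, so you would need PMA-treated, spheroid-only controls.

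The main compromise is that stiffness, ligand density and pore size change together, so invasion may be slow at 5 kPa. If you need constant ligand density, choose PEG-norbornene with RGD and a degradable crosslinker, though peptides will stretch the budget. Collagen I is better if fibrous invasion matters more than reaching your stiffness range.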